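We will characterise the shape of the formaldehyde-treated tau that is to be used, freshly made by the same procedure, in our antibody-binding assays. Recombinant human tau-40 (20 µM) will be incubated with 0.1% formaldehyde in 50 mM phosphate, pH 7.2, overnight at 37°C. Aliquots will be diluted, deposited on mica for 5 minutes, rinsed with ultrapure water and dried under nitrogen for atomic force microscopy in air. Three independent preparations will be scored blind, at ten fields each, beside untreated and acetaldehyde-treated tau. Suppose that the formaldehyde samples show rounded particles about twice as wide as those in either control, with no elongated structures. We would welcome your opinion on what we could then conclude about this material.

One night might be too short for fibrils to develop, since tau assembles slowly without an inducer, and rounded particles could be an intermediate. That would matter if you were claiming a final form. Your assays, however, use fresh material made by the same procedure, so the overnight state is the relevant one. Appreciable conversion would have to occur during the assay itself, which is unlikely over a few hours with diluted, cross-linked protein.

Another possibility is that the surface misrepresents the solution, either because drying rounds up the protein or because rinsing removes fibrils. Drying does collapse and flatten flexible particles, but tau fibrils ordinarily adhere to mica and remain obviously elongated in air. They would have to be lost almost completely while the rounded particles stayed, so a major hidden fibril population is unlikely, although thirty fields cannot exclude rare ones. Both controls undergo the same handling, which also makes drying alone a poor explanation for the size difference.

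Finally, the probe adds width, and a blunter tip could make one sample look larger. A consistent twofold difference across three preparations, against both controls, would be hard to produce that way with comparable probes. Broadening does prevent you from converting twice the width into eight times the mass, and heights from the same images would be a useful supplement.

You could therefore conclude that your procedure reproducibly yields enlarged, rounded particles, consistent with non-fibrillar tau oligomers or small aggregates, and that acetaldehyde does not do so under these conditions. I would describe the antigen as “globular aggregates of formaldehyde-treated tau, with no fibrils detected by AFM in air after overnight incubation.” The images do not establish subunit number, secondary structure or hydrated dimensions, but they do give a sound description of the shape of the material entering your assays, and no longer incubation is needed.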